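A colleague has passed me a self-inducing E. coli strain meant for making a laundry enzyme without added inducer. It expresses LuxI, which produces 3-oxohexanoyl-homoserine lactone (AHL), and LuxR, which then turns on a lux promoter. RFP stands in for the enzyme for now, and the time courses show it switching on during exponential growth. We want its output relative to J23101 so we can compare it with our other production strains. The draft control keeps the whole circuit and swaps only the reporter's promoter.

That control would make its own AHL and carry LuxR, and the two together can repress J23101. Our strain would then look stronger than it is, by 1/(1 − r) for a fractional loss r. I can't withhold an inducer that the cells produce, so I will leave luxR out of the reference. AHL alone should not repress it.

The backbone, RFP, ribosome binding site and junction stay the same. Using background-corrected readings, I will average S = (dF/dt)/OD over exponential growth after the switch, then report S(production strain)/S(reference lacking LuxR), noting that AHL was present.

Removing LuxR also removes its burden, which can shift output about twofold on a medium-copy plasmid. I will measure that separately, comparing J23101 with and without the cassette in cells lacking luxI.

Since support for the repression is still sparse, I will also add AHL to that pair and to a PlacIQ control carrying LuxR. If only J23101 with LuxR drops, the effect is specific. The full-circuit control is worth keeping purely as a diagnostic.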